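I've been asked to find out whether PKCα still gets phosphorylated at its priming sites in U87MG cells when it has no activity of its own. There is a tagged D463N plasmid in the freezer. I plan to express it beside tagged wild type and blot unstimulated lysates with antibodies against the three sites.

Would the choice of mutant change my answer? It would matter if I were reading failed rescue as a need for catalysis, since equally inactive PKCα mutants behave differently in cells. With results varying between labs, I'd then check two against wild type at matched levels in my own system.

But I'm asking only about priming, and D463N and D463H are phosphorylated there to a similar extent in U87MG. Either will serve. I'll use the freezer plasmid, divide each phosphosite signal by total tagged PKCα, and compare with wild type.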